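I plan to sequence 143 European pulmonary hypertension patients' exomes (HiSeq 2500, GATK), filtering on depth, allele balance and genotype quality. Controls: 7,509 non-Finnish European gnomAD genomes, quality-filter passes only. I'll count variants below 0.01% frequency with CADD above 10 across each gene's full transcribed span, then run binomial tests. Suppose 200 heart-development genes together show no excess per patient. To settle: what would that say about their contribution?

It would say almost nothing, because the comparison is biased against finding an excess. A full transcribed span is mostly intron, which the control genomes cover and the patient exomes largely miss. CADD above 10 does not remove that difference: many noncoding variants pass it, and introns are typically tens of times longer than coding sequence. Controls will therefore accumulate variants that could never be called in patients, enough to hide a real coding excess or even produce an apparent deficit.

Restrict both sets to coding and splice-site positions well covered in both, harmonise the quality filters, and check that rare synonymous rates match. Then retest the damaging variants.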